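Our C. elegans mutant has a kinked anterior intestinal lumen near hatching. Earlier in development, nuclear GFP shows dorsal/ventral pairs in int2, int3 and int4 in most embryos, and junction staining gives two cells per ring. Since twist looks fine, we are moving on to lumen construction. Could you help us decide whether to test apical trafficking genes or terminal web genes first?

Dorsal/ventral nuclear pairs arise in two ways: the cells rotate, or the nuclei shift within cells that remain left and right. Your images cannot separate these, so rotation could be failing in nearly every embryo. Normal cell counts do not settle it, and the kink itself supports a twist defect. Resolve this before choosing either gene set.

Introduce an intestinal membrane reporter and a general one in another colour. Image about every eight minutes from before 340 minutes into the 395–440 minute window. Reslice across each ring, placing the midlines at the ventral neurons and the hypodermis between the dorsal muscle quadrants.

Boundaries that stay near those midlines mean failure, wherever the nuclei sit. Rotation requires both boundaries to move the same way, leaving a dorsal cell and a ventral cell. Record reversals separately, remembering that the right cell normally moves dorsally.

Include stage-matched wild type and unc-40, whose int3 and int4 should almost always fail. If your rings fail or reverse, investigate rotation first. If they turn normally, proceed to the lumen genes.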